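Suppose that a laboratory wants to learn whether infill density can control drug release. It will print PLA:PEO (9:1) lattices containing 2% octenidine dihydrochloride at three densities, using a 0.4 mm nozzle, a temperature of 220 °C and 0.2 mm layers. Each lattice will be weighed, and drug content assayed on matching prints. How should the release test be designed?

Denser lattices hold more drug, but the weights and assays allow release to be compared as a fraction of load. Less obvious is the harsh step between the reagent bottle and the specimen. Properties listed for a starting material need not survive such a step, and a test built on them may end up measuring its own limits.

The listed property here is water solubility. After exposure to about 220 °C, octenidine can be sparingly soluble though still active, perhaps through loss of HCl. In water, all three lattices would probably release almost nothing, and infill would be dismissed as irrelevant.

The medium must therefore be chosen for the heated drug, and 2 wt% Tween 20 is the better starting point. Heat some powder for five minutes at 220 °C, adding any earlier extrusion treatment, and determine its solubility in this medium at 37 °C. The volume must be at least three times the load divided by that solubility. Thus a 100 mg lattice holding 2 mg can be tested in 20 mL only if solubility reaches 0.3 mg/mL. Shake at 100 rpm and sample from 1 to 168 hours, replacing each 1 mL withdrawn. Run water and a culture medium in parallel, but compare releasable drug using the Tween curves.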